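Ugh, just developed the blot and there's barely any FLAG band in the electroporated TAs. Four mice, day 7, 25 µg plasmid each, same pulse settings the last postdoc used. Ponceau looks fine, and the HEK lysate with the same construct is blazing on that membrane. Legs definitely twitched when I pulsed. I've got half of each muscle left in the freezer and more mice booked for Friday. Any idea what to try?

My best bet is that too few fibers were transfected. The HEK lane clears the construct and antibody, but twitching happens well below the field needed for electroporation.

1. Check delivery first. Section part of each frozen half and stain for FLAG alongside untreated muscle, using a rabbit antibody to avoid mouse IgG background. A few bright fibers mean poor delivery.
2. If many fibers stain, suspect extraction. Pulverize the remainder, lyse in SDS buffer with protease inhibitors, and blot any pellet too.
3. If staining is faint or absent, try a FLAG immunoprecipitation. Dilute the HEK control about 1:50 so you can expose longer.

On Friday, inject about 30 µL of hyaluronidase at 0.4 U/µL two hours beforehand, if your protocol covers it. Then give 25 µg of endotoxin-free plasmid plus 5 µg of GFP plasmid in 30 µL saline, slowly along the TA. Check the voltage against your actual electrode gap. A usual starting point is 175 to 200 V/cm, with eight 20 ms pulses at 1 Hz.

Give the other leg GFP alone. Poor GFP in both legs means delivery, while good GFP with little FLAG points to your promoter or protein stability. Losing GFP only with your construct suggests toxicity or a dirty prep.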